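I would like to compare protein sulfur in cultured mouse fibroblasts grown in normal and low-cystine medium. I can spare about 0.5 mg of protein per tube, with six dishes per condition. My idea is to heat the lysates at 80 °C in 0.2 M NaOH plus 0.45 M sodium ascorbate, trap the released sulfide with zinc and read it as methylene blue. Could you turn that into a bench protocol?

Build the protocol without ascorbate. Cultured cells release sulfide in hot alkali with no added reductant, and your proposed mixture gives much poorer recovery from albumin than the alkali alone. The same penalty isn't established for lysates or in hot phosphate, so regard it as an avoidable risk.

Bring each 0.5 mg sample to 50 µL. Mix in 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Don't postpone the zinc until after heating, or roughly 80% of the signal will be lost. Cap, heat for 45 minutes at 95 °C, then pellet, wash and develop methylene blue alongside blanks and standards. Describe the result as alkali-labile sulfur, since it may include ordinary disulfides.

If you have a reason to retain ascorbate, first run lysate and blanks in triplicate with and without it under these conditions, washing thoroughly. Keep it only if the corrected signals agree and clearly exceed the blanks. Otherwise, process all twelve dishes without it.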